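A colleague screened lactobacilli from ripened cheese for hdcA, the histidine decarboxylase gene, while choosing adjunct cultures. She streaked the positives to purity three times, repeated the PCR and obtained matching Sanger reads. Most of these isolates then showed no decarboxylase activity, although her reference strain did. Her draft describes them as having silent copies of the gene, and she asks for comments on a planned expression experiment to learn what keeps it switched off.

A true carrier supplies about one or more copies of a gene per genome, whereas a PCR band can arise from a thousandth of that or far less. Such traces can persist through restreaking and yield the expected sequence. The inactive isolates may therefore have no gene to switch off, and this should be resolved before any RNA work.

She should quantify hdcA and single-copy tuf by replicate qPCR, using equal amounts of DNA from early pure cultures, with a verified carrier, a noncarrier and an extraction blank. Each assay needs a clean melting curve and a standard curve giving E = 10^(−1/slope). Subtracting each isolate's Cq from the carrier's gives ΔCq, and abundance is E_hdcA^ΔCq_hdcA divided by E_tuf^ΔCq_tuf.

Isolates at roughly 0.001 or lower should be reported as trace signals and removed from the expression experiment. Intermediate ones need colony-by-colony testing. These thresholds are provisional, so she should check representatives by genome sequencing. Only inactive isolates with carrier-level abundance, or with hdcA demonstrated in their genomes, are candidates for a silent gene.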